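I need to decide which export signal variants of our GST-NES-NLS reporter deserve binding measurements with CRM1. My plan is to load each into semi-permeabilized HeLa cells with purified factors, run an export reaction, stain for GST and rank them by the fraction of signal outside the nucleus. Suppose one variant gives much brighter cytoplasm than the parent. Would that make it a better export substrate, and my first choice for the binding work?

I couldn't rank it on that. My score counts cytoplasmic background as exported protein, so I could spend weeks on a variant that merely leaves more background. I need cleaner images, and I need to see its nuclear signal actually fall between loading and the end of export.

My instinct is to keep detergent away from these nuclei, but that would cost me a useful fix. With the parent reporter, 0.01% Triton X-100 lowers cytoplasmic staining, probably by reducing non-specific sticking, and the nuclei still load and shut out antibodies. I'll put it in both mixes.

The variants are new cargoes, so I'll first load each with Triton, with 1% BSA and with neither, looking for dimmer cytoplasm and undiminished nuclei. After the full incubation, a PARP stain done without detergent should leave nuclei blank, while a 0.25% Triton control should light them up. Unfixed nuclei must also exclude a reporter-sized dextran, and if Triton alone lets it in, I'll use BSA. Then I'll choose variants by nuclear loss, all measured in the same mix.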